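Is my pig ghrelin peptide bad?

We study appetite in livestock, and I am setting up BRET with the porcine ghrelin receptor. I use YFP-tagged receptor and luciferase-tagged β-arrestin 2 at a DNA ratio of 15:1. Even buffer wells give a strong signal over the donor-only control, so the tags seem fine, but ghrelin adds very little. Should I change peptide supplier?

Check expression before reordering. Ghrelin receptors are constitutively active, and at 15:1 yours may already hold most of the arrestin. Keep arrestin low and constant, and step receptor DNA down to about 0.01:1, filling with empty vector. Test buffer, saturating ghrelin and an inverse agonist at every step. If excess receptor is responsible, dilution will lower the baseline, shrink the inverse agonist drop and uncover the ghrelin rise. Use the ratio with the biggest repeatable rise. This behavior is known from tagged P2Y1, so the series also tests whether it applies to yours.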